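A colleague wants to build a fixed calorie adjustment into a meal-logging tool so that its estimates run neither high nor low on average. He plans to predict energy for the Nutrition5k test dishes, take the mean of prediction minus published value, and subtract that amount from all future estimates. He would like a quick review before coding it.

The adjustment would absorb the benchmark's mistakes. A few Nutrition5k dishes have grossly overstated weights, which inflate energy errors and push the apparent bias toward underestimation. He could end up adding calories nobody ate.

He should first inspect extreme totals, unusual ingredient weights and mismatches between ingredient sums and dish mass. Where a photograph confirms a gross error, he should repair the weight and recompute mass and all nutrients. He can report the bias under both label sets, noting how many records differ, but any adjustment should come from the corrected set.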